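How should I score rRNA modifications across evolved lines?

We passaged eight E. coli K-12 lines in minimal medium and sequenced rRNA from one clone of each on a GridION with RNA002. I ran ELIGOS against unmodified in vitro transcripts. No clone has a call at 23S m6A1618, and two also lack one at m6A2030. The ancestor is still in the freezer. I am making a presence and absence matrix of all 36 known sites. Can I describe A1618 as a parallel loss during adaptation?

Best answer: Sequence the ancestor first, with identical processing. A blank in your matrix only suggests loss if that particular site is called in the ancestor.

Expect wild type to miss about five known sites. These are normally m6A1618, 16S m4Cm1402 and the three m5C sites (16S C967, 16S C1407 and 23S C1962). Your apparent parallel loss would therefore appear even if nothing had evolved. But don't discard m6A altogether. A2030 is normally called despite having the same chemistry, so those two clones deserve attention. Results are mixed between labs, so check this pattern in your ancestor, and again if you change chemistry, basecaller or detection program.

Then build the matrix as follows.

1. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and tune both on the ancestor's known sites. The odds ratio is the native error-to-correct ratio divided by the transcript's.
2. Look about five nucleotides to either side of each site. The 16S m3U1498 signal can sit five nucleotides upstream. A neighbouring call does not establish a new site, even if two callers agree.
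3. Score a blank as undetermined if the ancestor also lacks the call or coverage is poor. Otherwise, score it as a candidate loss or reduction.
4. Compare error rates for each candidate. A rate like the transcript's supports loss, an intermediate rate suggests partial modification, and a rate like the ancestor's suggests a threshold artefact. These rates are only semiquantitative.
5. If A2030 holds up, examine rlmJ and its promoter. Confirm by SELECT or oligonucleotide mass spectrometry, ideally with knockout and complemented controls. Losing one site should roughly halve m6A in purified 23S rRNA, but nucleoside analysis cannot tell you which one.

To learn whether A1618 changed, you will need an independent site-specific assay there too.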